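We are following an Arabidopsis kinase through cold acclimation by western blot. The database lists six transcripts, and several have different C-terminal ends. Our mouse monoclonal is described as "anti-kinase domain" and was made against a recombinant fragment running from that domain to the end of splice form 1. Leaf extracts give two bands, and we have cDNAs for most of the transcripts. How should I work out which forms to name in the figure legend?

Bands like yours arise when a protein is abundant enough to detect and carries the one small site that the monoclonal binds. That site could lie anywhere in the injected fragment, including the variable tail. Reading "anti-kinase domain" as covering every form could therefore overstate what you see. Naming only form 1 could understate it, because other transcripts may encode the same protein or retain part of its tail.

1. Sequence and translate your cDNAs, match them to the database, and translate the remaining transcripts too. Group any that differ only in untranslated regions, since no blot can distinguish their products.
2. Obtain the exact boundaries of the immunogen and align every distinct protein against all of it. This is the decisive step. Mark the segment common to all, any stretch of tail shared by some, and any stretch unique to form 1.
3. List proteins containing the full fragment as expected to react. Leave those with partial matches open.
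4. Express each available protein separately with a tag, for example in protoplasts, alongside an empty-vector sample. Keep the tag clear of any cleaved targeting peptide.
5. Incubate one blot with your monoclonal and a rabbit anti-tag together, and read them in separate fluorescence channels. Overlapping bands show recognition, while tag signal alone shows a protein that your antibody misses. Confirm with an independent antibody to a common region.
6. Find the segment carried by every recognized protein and by none of the missed ones. Use it to predict the forms you have not cloned.
7. Compare the recognized proteins' sizes with your leaf bands, allowing for the tag, and name every candidate that fits each band.

Describe the epitope as inferred unless deletion or peptide competition confirms it. If every form reacts, you can place it only within their shared sequence, and binding that depends on folding or phosphorylation could mislead you. The legend should also say which forms the antibody cannot see.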